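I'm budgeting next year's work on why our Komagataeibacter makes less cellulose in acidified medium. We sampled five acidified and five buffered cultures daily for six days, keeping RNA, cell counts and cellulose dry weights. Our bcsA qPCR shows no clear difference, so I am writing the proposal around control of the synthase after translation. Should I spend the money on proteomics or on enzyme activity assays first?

People commonly check one synthase gene, find nothing and move on to proteins, but that dismisses RNA-level control without testing most of the operon. Acid could reduce the message for an export component while bcsA stays level and another neighbor climbs. Your choice of experiment depends on settling this, and you already have the material.

First, list every gene in your strain's bcs operons, including additional copies, and assay each specifically on all six days. Subtract mean reference Cq from target Cq. Provided amplification is close to doubling each cycle, the buffered value minus the acidified value gives the log2 fold change.

Next, set each trajectory beside cellulose per cell, allowing for a delay. Test the gene-by-acid and gene-by-acid-by-day interactions in a mixed model with culture and RNA sample as random effects.

If particular transcripts drop with cellulose, confirm them with second amplicons and investigate those genes first. If every confidence interval excludes a meaningful change, proceed to protein abundance and activity. Wide intervals call for more replication. For now, the proposal can claim only that you detected no bcsA response.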